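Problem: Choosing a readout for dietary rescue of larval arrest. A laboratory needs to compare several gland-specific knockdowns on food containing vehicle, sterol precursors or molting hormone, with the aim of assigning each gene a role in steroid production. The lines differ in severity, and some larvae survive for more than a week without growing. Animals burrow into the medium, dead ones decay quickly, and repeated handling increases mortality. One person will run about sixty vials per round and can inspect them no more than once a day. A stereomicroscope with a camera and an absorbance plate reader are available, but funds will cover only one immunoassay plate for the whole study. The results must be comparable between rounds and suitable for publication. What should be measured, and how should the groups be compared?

Measure the percentage of starting larvae that reach each developmental stage, using pupariation as the routine readout. Puparia can be counted through the vial wall, persist after death and need no handling. Survival would mislead because arrested larvae linger, and size confounds growth with molting.

Place 25 to 30 newly hatched larvae of known genotype in each vial at 25°C, with matched solvent in every diet. Mark new puparia daily until about day 14. Since hormone feeding can rescue molts without permitting pupariation, also float larvae out of parallel vials once, around day 5, just before controls pupariate, using 20% sucrose. Photograph them and stage them by spiracles and mouth hooks. Always divide by the starting number, and report missing animals as unrecovered.

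Use at least three independent rounds, each with a driver-only control and a reference knockdown such as nvd or npc1a, and score blind. Compare diets within each line, using a binomial mixed model with genotype, diet and their interaction, accounting for vial and round. Report individual vials and confidence intervals. Rescue by hormone over vehicle supports a steroid deficit.

To place the defect, compare each precursor with hormone at third instar, or later for lines that arrest later. Beating vehicle is not enough, because extra sterol can carry a broadly weakened pathway through one molt. Essentially normal development on cholesterol suggests uptake or trafficking, and a jump to full rescue between successive compounds marks the last limiting step. Gradual improvement suggests a pathway-wide reduction, but dose or uptake can mimic this, so treat it as provisional without gland expression data.

Save the immunoassay plate for the key lines, using stage-matched, unsupplemented larvae frozen as you go. Duplicate wells leave room for roughly 36 samples after standards and controls.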